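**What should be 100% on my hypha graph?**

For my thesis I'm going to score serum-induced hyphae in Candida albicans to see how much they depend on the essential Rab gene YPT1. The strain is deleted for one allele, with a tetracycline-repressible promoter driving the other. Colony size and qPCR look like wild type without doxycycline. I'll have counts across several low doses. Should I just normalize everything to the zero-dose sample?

Your zero-dose cells get all their YPT1 from one allele with a foreign promoter, so they may already be partial mutants. Setting them to 100% would erase that defect, and even a beautiful dose response would give no sign of it.

Colony size and qPCR won't tell you. The same arrangement at ARF2 leaves growth and transcript normal but cuts true hyphae to around a third of wild type without doxycycline. That is only one gene, so find out for YPT1.

Put YPT1 back into your conditional strain as an integrated copy with its own promoter and terminator, using 1 kb on each side. Score this add-back and the wild-type parent next to your strain, at zero and at each dose. Check that the doses you interpret lower the transcript without much slowing growth.

If your zero-dose counts match the parent's, they are a fair control. If they're low and the add-back fixes them, that gap is part of YPT1's contribution. If it doesn't, check your strain and constructs. For the graph, make the untreated parent 100% and show your zero-dose value as its own point.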